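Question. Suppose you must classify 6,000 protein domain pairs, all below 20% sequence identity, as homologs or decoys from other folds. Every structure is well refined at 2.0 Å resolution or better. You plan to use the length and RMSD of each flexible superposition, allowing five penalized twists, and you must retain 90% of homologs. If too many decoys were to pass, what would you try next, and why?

Model answer. Poor coordinates are the obvious suspect, but errors in structures of this quality are small beside the differences between distant relatives.

More telling is that the procedure may adjust the things it compares before measuring their disagreement. Any difference that the adjustment can absorb is then lost as evidence, including differences that would have exposed a false match.

Here the adjustments are twists, and what they absorb is the overall arrangement of the chain. Unrelated proteins contain similar short fragments, so placing these separately greatly lowers a decoy's RMSD and lets it pass as a homolog. Charging for twists and stopping at five does not remove the effect.

I would therefore use flexibility to choose the residue matches, and score them rigidly. Taking the N matched Cα pairs from the unbent coordinates, I would center each set, fit a single rotation and calculate RMSD over every pair, because badly fitting matches are part of the signal. I would score s = RMSD − mN, with low values favoring homology, and train m and the threshold to reject the most decoys at 90% sensitivity. On held-out superfamilies, this should reject more decoys than the bent version at equal sensitivity.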